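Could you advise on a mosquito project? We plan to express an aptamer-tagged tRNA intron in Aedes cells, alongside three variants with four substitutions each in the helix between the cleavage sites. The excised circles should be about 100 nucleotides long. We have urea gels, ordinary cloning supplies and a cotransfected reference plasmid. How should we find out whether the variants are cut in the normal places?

Uneven transfection is the usual worry, but your reference plasmid will track that.

I would think harder about comparing closed molecules that differ in sequence. Migration measures length only when the molecules are otherwise alike, and a small ring may keep some folding even in a denaturant. Changing a few bases can then change its speed.

Any substitutions on the intronic strand of that helix end up inside the circle. If one variant lagged on a gel, you could credit it with extra nucleotides and report a displaced cut that never occurred. In a fly reporter, a few substitutions reproducibly slow the circle while leaving its junction unchanged, and circles with one junction sequence run as doublets. Conformation or base modification is probably responsible, though neither is proven. For mosquito circles this is a suspicion, which sequence can settle.

Write out each expected circle, assuming normal cuts. Reverse transcribe RNA from wild type and all three variants, amplify across the junction with divergent primers, and align the sequences to each construct's own precursor. Gained exon bases or lost intron bases indicate a moved boundary. If you see a doublet, sequence each excised band or several clones. Until those reads arrive, describe any lag as slower migration of undetermined cause, with no suggestion of altered cleavage.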